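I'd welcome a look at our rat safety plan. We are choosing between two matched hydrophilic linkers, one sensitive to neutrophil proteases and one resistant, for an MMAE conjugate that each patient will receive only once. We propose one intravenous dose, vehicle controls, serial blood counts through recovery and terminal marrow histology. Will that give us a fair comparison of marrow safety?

Dosing once is the usual design, and its weakness is that it can miss the much greater marrow depletion a protease-sensitive linker causes with weekly treatment. Your product will be given only once, so injury from repeat doses cannot arise.

Count reticulocytes and neutrophils against vehicle four and seven days after injection, since the later sample alone could miss a dip and rebound. Keep sampling through recovery, and examine sternum and femur at the end. Proceed with your single-dose study, which matches the intended use.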